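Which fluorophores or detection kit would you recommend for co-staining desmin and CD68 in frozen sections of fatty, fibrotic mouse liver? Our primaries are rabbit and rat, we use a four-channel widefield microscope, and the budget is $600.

I'd use two highly cross-adsorbed donkey secondaries, anti-rabbit Alexa Fluor 647 for desmin and anti-rat Alexa Fluor 555 or Cy3 for CD68, with DAPI and TrueBlack lipofuscin quencher. Fine desmin processes benefit most from the low background in far-red. Leave green empty, since fatty, fibrotic liver fluoresces strongly there.

Make sure the anti-rat is adsorbed against mouse IgG, or it will label endogenous immunoglobulin. Jackson ImmunoResearch sells suitable versions. Allow roughly $300 to $400 for both secondaries and $150 to $200 for quencher, and check current prices.

1. Fix 8 µm sections in 4% paraformaldehyde for 10 minutes, unless already fixed.
2. Permeabilize with 0.1% Triton X-100 for 10 minutes, then block in 5% donkey serum for an hour.
3. Apply both primaries overnight at 4°C, starting around 1:200.
4. Wash, then add both secondaries at 1:500 with DAPI for an hour.
5. Wash, apply TrueBlack diluted to 1X in 70% ethanol for 30 seconds, and rinse in PBS. Avoid detergent afterward, since it strips the quencher.
6. Mount in an aqueous antifade medium.

Include unstained and secondary-only sections of diseased liver. Ceroid in macrophages can look just like CD68 granules, so distrust any signal that also appears in the empty green channel. Some green, droplet-rich cells may be enlarged stellate cells, possibly even with CD68 staining, so check for desmin around the droplets before scoring them as macrophages.

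If your red filter is for Texas Red, choose Alexa Fluor 594 for CD68. A tyramide kit is only worth buying if a signal stays weak after titration, which is unlikely with these abundant targets.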